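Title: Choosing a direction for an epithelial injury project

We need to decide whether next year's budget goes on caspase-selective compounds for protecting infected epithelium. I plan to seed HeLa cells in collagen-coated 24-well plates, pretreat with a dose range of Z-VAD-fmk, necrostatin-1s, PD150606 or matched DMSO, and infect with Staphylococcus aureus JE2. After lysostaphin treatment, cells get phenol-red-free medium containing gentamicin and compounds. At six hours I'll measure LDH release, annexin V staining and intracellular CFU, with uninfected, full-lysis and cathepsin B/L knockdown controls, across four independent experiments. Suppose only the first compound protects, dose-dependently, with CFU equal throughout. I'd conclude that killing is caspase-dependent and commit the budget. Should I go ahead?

Equal intracellular CFU would make reduced invasion or bacterial killing an unlikely explanation for protection. Lysostaphin and gentamicin limit damage from extracellular bacteria, and your medium and lysis controls make LDH interpretable. Annexin V also stains ruptured cells, however, and the failure of the other two inhibitors does not identify a pathway. The conclusion therefore rests on what Z-VAD-fmk inhibits.

Its fluoromethyl ketone can react with cysteine proteases other than caspases, particularly those with a papain-like fold. In uninfected mammalian cells, the usual alternatives are cathepsins and calpains, which your knockdown and PD150606 reasonably address. Those controls assume that all the relevant proteases belong to the host. JE2 brings its own papain-like cysteine proteases, the staphopains, and staphopain A is a credible contributor to killing from inside an epithelial cell.

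If Z-VAD-fmk inhibits that enzyme at your doses, it could disarm the bacteria without reducing their numbers. You would see dose-dependent protection, equal CFU and no rescue by the other compounds or the knockdown, which is exactly your proposed result. I do not know how strongly it would inhibit staphopain inside these cells, and caspases could also act downstream of the bacterial enzyme. Still, the distinction matters for your budget, because more selective caspase compounds could lose the very activity that protected the cells.

I would run the experiment, but hold the budget until you have made two checks. First, remove host caspase activity genetically, starting with a caspase-3/7 double knockout, and infect with and without Z-VAD-fmk. Protection by the knockout, with little added by the drug, would support your reading. Second, test your dose range against purified staphopain A, since inhibition there, alongside continued drug protection in knockout cells, would point towards a bacterial target. I am confident that the present design cannot separate these explanations, though much less sure which will prove correct.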